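Endosomes carrying the enzyme IRAP can all but disappear from dendritic cells depleted of Sec22b, possibly through misrouting. The knockdown is meant to stop delivery from the endoplasmic reticulum, and routine markers look reassuring. Since losing IRAP itself impairs antigen presentation, the intended route may be overrated.

What I take from this reading is that an intervention can damage shared machinery, and that a reassuring check covers only what it can detect.

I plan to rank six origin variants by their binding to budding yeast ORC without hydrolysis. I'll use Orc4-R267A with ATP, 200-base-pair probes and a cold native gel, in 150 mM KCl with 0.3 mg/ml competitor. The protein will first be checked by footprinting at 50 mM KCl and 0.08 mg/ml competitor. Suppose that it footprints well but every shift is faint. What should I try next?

My mutation is the knockdown, hydrolysis is the intended route, and the footprint is my panel of routine markers. The unnoticed loss would be binding under pressure from salt and competitor. I could end up discarding good origins, or deciding that all six need hydrolysis.

For ORC, the extra defect is established. In gel shifts like mine, ATP improves wild-type binding about sevenfold and does nothing for R267A. The milder footprinting buffer probably hides this, although assay format could contribute.

So I'll keep the buffer and switch to wild-type ORC with ATPγS, which binds about as well as with ATP. Because the evidence comes from one origin, my first gel will compare both proteins with ATP, ATPγS and no nucleotide on my parent sequence. If wild type with ATPγS gives the expected strong band, I'll rank the variants that way.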